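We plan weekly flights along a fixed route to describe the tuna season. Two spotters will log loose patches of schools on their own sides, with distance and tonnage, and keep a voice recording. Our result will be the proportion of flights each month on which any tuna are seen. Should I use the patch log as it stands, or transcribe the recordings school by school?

Best answer: Observer-defined groups are worth pausing over, because treating several units as one makes them look fewer and bigger. Spotters may split patches close by and lump those far off, mimicking a loss of small patches with distance. That does harm when a detection function turns the pattern into extra biomass, which is why someone estimating density should first plot total schools and biomass by distance band, and use a strip if they're flat.

You, however, are scoring each flight yes or no. Whether six schools go down as one patch or three, the flight scores yes, and no regrouping can turn something into nothing. Use the log as it stands, and divide flights with a sighting by flights flown each month.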